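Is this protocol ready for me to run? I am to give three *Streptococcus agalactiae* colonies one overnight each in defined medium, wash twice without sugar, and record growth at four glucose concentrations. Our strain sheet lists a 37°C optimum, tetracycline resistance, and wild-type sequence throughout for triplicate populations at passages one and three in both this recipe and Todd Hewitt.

Sugar carryover is the obvious concern, but two washes deal with that. I pause longer over growing cells in a restrictive medium beforehand, since any variant that multiplies faster gains ground. Hamster cell stocks lacking a surface sugar can likewise be overrun by sugar-bearing cells of unknown origin. In *S. agalactiae*, defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights, exaggerating growth.

That requires a strain and recipe in which the mutants actually spread. Ours stays wild type through three passages in triplicate, which covers my overnight and assay together. I have no reason to move the preculture into Todd Hewitt, and will run the protocol as written.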